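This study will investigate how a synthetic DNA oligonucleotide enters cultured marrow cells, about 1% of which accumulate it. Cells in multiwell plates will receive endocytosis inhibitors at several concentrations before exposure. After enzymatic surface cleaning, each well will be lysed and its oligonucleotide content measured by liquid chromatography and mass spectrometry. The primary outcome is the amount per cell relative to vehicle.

Ratios will be interpreted only after a leakage check, because oligonucleotide entering a few damaged cells could outweigh complete inhibition despite surface cleaning. Parallel wells containing fluorescent oligonucleotide and an impermeant dye will provide the competent fraction f, newly leaky fraction d, and leaky-to-competent brightness ratio k. To detect a halving, we will require kd/f below 0.1 for each drug and dose in these cells. Failing conditions will be reported as uninformative, regardless of viability. As this criterion is unvalidated, microscopy and agreement between independent inhibitors must support any pathway assignment.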